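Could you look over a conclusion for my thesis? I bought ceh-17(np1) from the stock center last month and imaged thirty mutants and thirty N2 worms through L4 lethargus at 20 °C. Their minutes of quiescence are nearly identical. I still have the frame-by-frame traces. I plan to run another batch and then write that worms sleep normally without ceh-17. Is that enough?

Spend that time on crosses, because another batch would share the same bias. Your stock contains fln-2(ot611), and either it or another background mutation conceals reduced quiescence.

Genotype fln-2 in both strains and your crossing males. Backcross to confirmed wild type, recover np1 without ot611, and image that line alongside both originals. Expect it to sleep less.

Meanwhile, use your traces to compare slopes of sleep bout duration against preceding motion duration, accounting for worm identity. N2 sleeps longer after longer activity, whereas ceh-17 mutants compensate poorly whether outcrossed or not.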